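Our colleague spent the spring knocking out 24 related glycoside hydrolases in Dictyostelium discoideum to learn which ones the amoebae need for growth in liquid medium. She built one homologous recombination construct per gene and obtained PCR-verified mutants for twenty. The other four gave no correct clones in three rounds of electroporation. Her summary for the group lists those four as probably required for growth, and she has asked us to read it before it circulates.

The twenty mutants are informative, but the four missing ones do not support her conclusion. A poor construct or a locus that recombines badly leaves the same empty result as a lethal deletion. Her repeats reduced the role of luck while carrying any such defect into every round.

She should revise the summary as follows.

1. Estimate f, the fraction of dispensable genes that her procedure fails to disrupt, using targets with known viable knockouts. Rates from other organisms may not transfer. If f were 0.15, she would expect 24 × 0.15, or between three and four failures, even with no essential genes.
2. Relabel all four genes "Undetermined (no integrants recovered)". This is the most important change. If a fraction p of the family is essential and those genes always fail, the chance that a failure reflects essentiality is p / [p + (1 − p)f]. Related enzymes often cover for each other, so p may be small. Assuming p = 0.05 and f = 0.15 gives only about one chance in four.
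3. Search for verified knockouts of these genes. Record predictions and knockdown phenotypes separately, since either can disagree with a true deletion.
4. Inactivate the unresolved genes conditionally, using a system validated in the amoebae. Confirm the genetic change and, where detectable, loss of the protein. Follow growth beside uninduced controls for several generations.
5. Use "Essential" only if verified inactivation halts proliferation, preferably in independent clones or by a second technique.
6. Use "Dispensable in vitro" for verified mutants that keep multiplying. Name the evidence and report growth rates separately.
7. Keep any untested failure undetermined and out of the essential total.

The final labels will describe growth in her medium. A hydrolase that is unnecessary there could still matter during development or once a relative is deleted.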